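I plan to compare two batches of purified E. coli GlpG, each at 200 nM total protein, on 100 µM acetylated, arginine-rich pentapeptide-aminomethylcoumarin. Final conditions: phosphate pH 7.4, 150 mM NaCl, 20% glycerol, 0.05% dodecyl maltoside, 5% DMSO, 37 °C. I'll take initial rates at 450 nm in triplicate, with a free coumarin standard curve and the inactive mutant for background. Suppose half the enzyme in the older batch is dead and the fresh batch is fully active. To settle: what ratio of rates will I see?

The older batch should give about half the rate of the fresh one, an old-to-fresh ratio of 0.5 after subtracting the mutant background.

Initial rate is proportional to active enzyme, here 100 nM versus 200 nM, with substrate in at least 500-fold excess. Some peptide could partition into dodecyl maltoside micelles and change the concentration available to GlpG, but that would skew the ratio only if the reactions differed in detergent. Both contain 0.05%, with the same substrate concentration, so any effect scales both rates equally and cancels. The linear slopes, converted with the coumarin standard curve, should differ twofold within replicate scatter.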